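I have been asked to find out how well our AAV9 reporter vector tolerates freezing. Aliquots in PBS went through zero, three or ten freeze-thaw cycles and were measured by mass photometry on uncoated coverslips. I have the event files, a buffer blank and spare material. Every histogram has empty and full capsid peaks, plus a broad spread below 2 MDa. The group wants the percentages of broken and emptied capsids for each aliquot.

Before I call that spread debris, I need to know how the capsids behave on the glass. Intact capsids that repeatedly land and leave can bring broad low-mass counts with them. My blank has no capsids, so it cannot reproduce this background. Nor can I subtract the unfrozen aliquot, because stress may change adhesion. Heated rAAV8 sticks and can look cleaner despite being damaged, while VP3-only capsids keep unbinding and look worse. The mechanism is inferred from rAAV8, so I must check whether it applies to frozen AAV9.

1. I will replot every condition with its negative masses included.
2. In mirrored capsid windows, I will calculate U = unbinding/(binding + unbinding). A value near 0.5 means reversible contact, and one near zero means sticking.
3. I will compare counts from 0 to 2 MDa with those from −2 to 0 MDa. This matters most, because if both follow U, my apparent breakage is probably background. Subtracting the negative side would not be a reliable correction.
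4. Real DNA may also be present, so any genome-sized peak gets a nuclease test. Fragments need confirmation by sedimentation velocity at 230 and 260 nm. If nothing sediments more slowly than capsids, the spread is background. Without that run, it stays unassigned.
5. I will calculate empty/(empty + full) and require it to exceed the mean plus three standard deviations of an independently verified full-only control. Preferential loss of full capsids also raises this ratio. To claim emptying, I need verified empty-free starting material or an internal standard, such as pBR322 on APTES-coated glass.
6. I will measure each aliquot with and without nuclease, since tethered DNA can keep an opened capsid at full mass.
7. I will measure the absorbance removed by a low-speed spin, to catch large aggregates that the photometer misses.

The group will get a breakage figure only if the fragments are confirmed.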